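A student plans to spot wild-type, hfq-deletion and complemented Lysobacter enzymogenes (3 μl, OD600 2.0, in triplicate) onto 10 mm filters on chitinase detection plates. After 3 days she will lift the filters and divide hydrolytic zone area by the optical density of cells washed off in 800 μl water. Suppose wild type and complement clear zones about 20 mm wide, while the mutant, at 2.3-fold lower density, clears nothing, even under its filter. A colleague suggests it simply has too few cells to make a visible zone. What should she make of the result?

Chitinase secreted by cells on the filter diffuses into the agar and clears the chitin wherever enough enzyme acts for long enough. Its concentration is highest directly beneath the cells and falls steeply with distance. Reducing the amount of enzyme therefore pulls the edge of the zone inward, and the area under the filter is the last place to stop clearing.

For cell number to explain the result, 2.3-fold less enzyme would have to fall below the detection limit even at the source. Yet the wild type makes enough to clear chitin about 5 mm beyond the filter's edge, where the enzyme is much more dilute. The mutant has roughly 43% as many cells, so with normal output per cell it should give a smaller but obvious zone. Even if area fell in direct proportion to cell number, that zone would be roughly 13 mm across, still wider than the filter. The growth difference is too small to account for no clearing at all.

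She should conclude that deleting hfq severely reduces extracellular chitinase activity, and that restoration in the complemented strain ties the defect to hfq. She can report the mutant as having no detectable activity, alongside its lower density and the normalised values for the other two strains. Hfq is needed for normal chitinase output under these conditions, whether it acts on the enzyme's synthesis or on its secretion.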